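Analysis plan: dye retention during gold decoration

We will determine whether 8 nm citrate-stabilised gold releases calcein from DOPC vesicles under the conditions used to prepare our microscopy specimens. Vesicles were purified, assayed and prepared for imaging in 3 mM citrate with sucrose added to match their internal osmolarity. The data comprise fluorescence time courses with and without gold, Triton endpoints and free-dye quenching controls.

Fluorescence rises when trapped, self-quenched calcein escapes and is diluted. Where NaCl balances the dye, gold and salt can jointly cause leakage that a blank cannot distinguish from gold's own effect. Here the osmolyte is sucrose, and our question concerns that same medium, so the ordinary blank comparison is sufficient.

After checking the quenching controls, we will calculate percentage release at each time as 100 × (F − Fblank)/(FTriton − Fblank). We will report any excess over the blank as gold-induced leakage under our preparation conditions, and no excess as dye retention.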